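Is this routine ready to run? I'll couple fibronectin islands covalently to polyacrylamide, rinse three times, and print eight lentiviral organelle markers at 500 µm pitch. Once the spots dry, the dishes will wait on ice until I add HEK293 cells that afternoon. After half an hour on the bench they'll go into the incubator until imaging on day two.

Loss of vector activity in storage is the usual worry, but you are seeding the same day without freezing.

Repeated rinsing of a patterned surface also catches the eye, because liquid can carry off a poorly anchored layer. Fresh molybdenum disulfide coatings can peel from filtration membranes in water, probably for lack of close contact. On lentiviral arrays, rinsing can mix neighbouring constructs, possibly by moving vector or newly settled cells.

That requires vector to be on the dish, and your three rinses all finish before printing. They meet only covalently bound islands and the excess fibronectin you want removed. Keep all three, then print, seed and image as written. The plan is ready.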